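Staining for phosphorylated MPK-1 is supposed to report signalling in the worm germline. I read today that rskn-1 mutants have extra staining yet behave genetically as though signalling were reduced, possibly because they lack a protein that provides both relay and feedback.

Then I read about mosquitoes, whose gut cysts are taken as evidence that they will carry infectious malaria parasites. In the heat, many never get parasites in their salivary glands. Both markers sit short of the finish and miss whatever goes wrong afterwards.

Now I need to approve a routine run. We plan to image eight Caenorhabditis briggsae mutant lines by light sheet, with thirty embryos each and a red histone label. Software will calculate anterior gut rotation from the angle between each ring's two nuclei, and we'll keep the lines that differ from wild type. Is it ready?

That angle is my stain or cyst count, while the finish is two cells exchanging left/right for dorsal/ventral positions. C. elegans nuclei can adopt those positions without their cells, turning near-total failure into an apparently small defect. I can only suspect the same of C. briggsae, but any line wrongly discarded would never be rechecked.

So I'll hold the run until every line has gut and general membrane labels. After finding the wild-type window, we'll measure both cell boundaries against the dorsal and ventral midlines in cross-section, requiring both to move the same way. We'll record about every eight minutes from before rotation, keeping left and right identities so that backward turns aren't called normal.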